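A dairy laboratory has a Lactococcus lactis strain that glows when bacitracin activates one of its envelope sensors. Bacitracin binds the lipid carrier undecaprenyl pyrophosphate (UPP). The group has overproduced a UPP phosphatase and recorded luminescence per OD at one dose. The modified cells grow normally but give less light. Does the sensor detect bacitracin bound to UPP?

Start with how the light arises. At low occupancy, dose D and target abundance T give a complex concentration C ≈ DT/Kd. The reading is B + A·f(C), where B is background, A is output capacity, and f rises from zero to one.

Excess phosphatase may lower T, but it can also halve A without harming growth. One dose cannot separate these effects.

Half-maximal output occurs at a fixed complex concentration C*, so EC50 ≈ C*Kd/T. Capacity has dropped out, which makes EC50 the quantity to measure.

Raising T may be cleaner than lowering it, so delete the main UPP phosphatase and build a complemented strain. Collect subinhibitory dose curves, including zero, at an early steady state. Compare raw plateaus, then scale each curve from 0 to 100 to remove A and B. Fit y = 100/(1 + (EC50/D)^h), with slope h, and compare shared and separate EC50s by F test.

Drugs activating this sensor through other targets should be indifferent to T. A leftward shift confined to bacitracin therefore supports UPP dependence, without proving binding. Results differ among laboratories, so test both predictions in your strain.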